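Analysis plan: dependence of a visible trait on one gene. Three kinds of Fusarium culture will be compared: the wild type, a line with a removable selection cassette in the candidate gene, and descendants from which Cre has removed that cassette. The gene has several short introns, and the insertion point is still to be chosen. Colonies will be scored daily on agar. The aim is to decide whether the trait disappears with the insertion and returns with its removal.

A hasty analysis would count every correctly excised line as genetically restored, and then blame weak recovery on an unrelated mutation. Excision leaves a 34 bp loxP scar. In a short Fusarium intron, this can substantially impair gene function even when the donor, branch point and acceptor are preserved. A scar just upstream of the start codon allows much better recovery. The contrast is known for a pigment gene, and scars in other genes will be treated as possible partial losses of function.

1. We will place the loxP-flanked HSVtk-nptII cassette 7 bp upstream of the start codon. This choice matters most, because it switches the gene off while leaving every intron intact.
2. We will select on 30 mg/L G418, confirm integration and loss of the trait, and single-spore purify twice.
3. We will PEG-transform 100 µL of protoplasts (10^8/mL) with about 5000 units of Cre in place of DNA, alongside a no-Cre control.
4. We will plate 600 µL of the roughly 6 mL mixture in 15 mL of regeneration medium. After 2 hours, we will overlay with 15 mL containing 123 µg/L 5-fluoro-2'-deoxyuridine (FdU).
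5. After 4 to 7 days, colonies will move to minimal medium with 12.3 µg/L FdU, where up to about half are expected to fail.
6. Survivors will enter the analysis only if a three-primer PCR, separating wild-type, disrupted and excised alleles, shows correct excision.
7. Because results differ between labs, we will measure recovery directly. Equal plugs of excisants, disrupted parent and wild type will be grown together and scored for both onset and intensity.

We expect the trait to be largely restored, and will report that outcome as support for the gene's role. If recovery falls short, we will repeat with another site or scarless replacement before drawing a conclusion about the gene.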